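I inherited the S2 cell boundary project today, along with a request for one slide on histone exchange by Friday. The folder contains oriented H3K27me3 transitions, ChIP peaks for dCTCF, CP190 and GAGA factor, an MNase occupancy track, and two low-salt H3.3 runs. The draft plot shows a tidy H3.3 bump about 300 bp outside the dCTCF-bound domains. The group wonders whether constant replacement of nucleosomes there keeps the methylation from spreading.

I need to separate what was measured from what we hope it means. Nothing in this folder measures replacement. H3.3 would be a fair guide at GAGA factor sites, but dCTCF boundaries are exactly where it peaks while new-histone labeling drops below the surroundings. Our idea may start from the wrong direction.

So my first job is to find S2 CATCH-IT data. I will take transitions with dCTCF within 1 kb and compare labeling under the bump with labeling on either side. GAGA factor sites should go up in both tracks, and dCTCF sites far from transitions should show no conflict. If I see a trough, I will use the MNase track to check whether missing nucleosomes account for it.

If I cannot do that by Friday, the slide will say that H3.3 is enriched and that existing labeling evidence favors locally slower turnover. I will flag that this comes from averaged profiles in one line. Either way, these plots cannot tell us what stops the spreading, so I will leave that claim off.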